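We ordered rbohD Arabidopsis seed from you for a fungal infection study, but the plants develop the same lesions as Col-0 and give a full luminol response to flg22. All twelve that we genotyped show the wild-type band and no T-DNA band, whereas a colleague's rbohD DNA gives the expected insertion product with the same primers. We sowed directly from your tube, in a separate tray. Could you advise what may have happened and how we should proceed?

The seed you received is most likely wild type or another line, and I am sorry for the lost time. Your positive control shows that the PCR works, and the full flg22 response independently indicates functional RBOHD, since a null mutant gives almost no burst. Please set these plants aside and treat the infection results as uninformative about rbohD.

The likeliest cause is a labelling or packing error, or a mix-up when the stock was multiplied. As you sowed directly into a separate tray, an error at your end is unlikely. A segregating stock also fits poorly, because the chance of twelve wild-type plants from a heterozygous parent is about one in 17 million, although a heavily contaminated lot could still contain a few mutants. A different rbohD allele could explain the PCR, but a null would not give that burst.

Please send us the order number, stock and lot identifiers, a photograph of the label, your gel image and primer details, and the allele your colleague uses. Keep the tube and remaining seed. The quickest way to locate the error is for us to genotype our retained stock: if it is correct, the fault lies in packing, and if it is wild type, the lot itself is wrong. Any replacement should come from a lot confirmed as homozygous, so please request that confirmation with your reply.

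Meanwhile, your fastest route is probably seed from your colleague, or the same allele from an independent source. If neither is available, you could screen about 50 more seedlings in pools of five for the insertion band, but I would not delay a replacement for this.

Before restarting infections, confirm that the new plants show only the insertion band and lack the flg22 burst, with Col-0 alongside, then bulk seed from verified individuals. Rely on those two checks for identity, since true rbohD plants can develop lesions similar to Col-0 with some fungi.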